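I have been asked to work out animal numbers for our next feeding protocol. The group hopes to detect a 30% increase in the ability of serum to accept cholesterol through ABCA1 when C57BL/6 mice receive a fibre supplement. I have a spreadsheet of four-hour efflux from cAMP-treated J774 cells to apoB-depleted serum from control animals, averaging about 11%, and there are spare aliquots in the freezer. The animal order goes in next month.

First I need to know what the 30% is a percentage of. It cannot be the whole 11%, because mature HDL collects cholesterol mainly by other routes. With mouse serum I should expect ABCA1 to supply about 1 percentage point, somewhere between 0 and 2. Our target is therefore about 0.3 points. If I borrowed an expectation from human serum and assumed even 4 points, I would inflate the effect fourfold and calculate a sixteenth of the animals needed.

That 1 point rests on limited evidence, so I will measure it in the spare sera before ordering.

1. I will remove apoB lipoproteins with 0.4 volumes of 20% PEG 8000 and use the supernatant at 2.8%, equivalent to 2% serum.
2. Labelled cells will spend 16-18 hours with or without 0.3 mM cpt-cAMP. Each serum goes on both sets for four hours, at least in triplicate.
3. I will include lipid-free apoA-I. A severalfold rise with cAMP will confirm induction even if the sera barely respond.
4. Efflux is 100 × medium counts / (medium + cell counts), less that condition's serum-free blank. Treated minus untreated efflux is my ABCA1 proxy. I will record both totals and keep negative differences.
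5. Its standard error is sqrt(s1²/n1 + s2²/n2), from the two standard deviations and well counts. Triplicates with standard deviations of 0.5 would give about 0.4 points, which exceeds our target, so I may need more wells.
6. I will take the standard deviation of the proxy across mice. For 80% power at a two-sided 5% level, each group needs roughly 16 × SD² / effect² animals, where the effect is 30% of our measured mean proxy.

If that mean is indistinguishable from zero, or the numbers are impractical, the group needs to reconsider this endpoint before buying mice.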